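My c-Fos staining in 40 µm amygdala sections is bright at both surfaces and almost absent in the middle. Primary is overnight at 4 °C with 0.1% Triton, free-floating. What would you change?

That pattern almost certainly means the antibody isn't reaching the middle. I'd raise Triton to 0.3% and extend the primary to 48 to 72 hours at 4 °C. Block for one to two hours in 5% normal serum with 0.3% Triton, and keep that detergent concentration in both antibody solutions. Use a shaker, with three or four sections per 500 µl so they don't stack.

The secondary can also be limiting, so give it three to four hours at room temperature or overnight at 4 °C, at around 1:500. If the gradient persists, a very dilute primary may be getting used up near the surfaces, so try doubling its concentration. Heavy fixation slows penetration too, so limit postfixation in 4% PFA to overnight for future brains.

Before restaining, check DAPI through an existing z-stack. Evenly stained nuclei in the middle support an antibody access problem. Then compare your current protocol with the longer one, with and without extra primary, on spare sections from an animal you expect to have strong c-Fos.

If that isn't enough, try the primary for 24 hours at room temperature with 0.02% azide, or cut at 30 µm. I wouldn't count through the full depth of the existing sections, since differences in penetration could look like group differences.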